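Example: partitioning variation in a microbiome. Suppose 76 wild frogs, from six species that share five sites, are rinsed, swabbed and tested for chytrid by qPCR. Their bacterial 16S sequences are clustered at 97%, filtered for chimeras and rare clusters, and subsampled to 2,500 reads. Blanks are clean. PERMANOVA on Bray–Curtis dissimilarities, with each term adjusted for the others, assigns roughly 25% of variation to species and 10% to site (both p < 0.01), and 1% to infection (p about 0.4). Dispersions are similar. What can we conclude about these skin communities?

Because the species share sites and each term is adjusted for the others, the species effect is not simply geography under another name. Rinsing reduces transient bacteria, clean blanks argue against reagent contamination, and subsampling equalises sequencing depth. Similar dispersions indicate that the significant results reflect shifts in typical composition rather than differences in variability.

Might another dissimilarity measure tell a different story? Bray–Curtis emphasises abundant clusters and ignores their relatedness, so Jaccard or UniFrac would give somewhat different percentages. But those measures ask different questions. If frog species carry different proportions of closely related bacteria, that is still a real difference in composition. Our question concerns the relative abundances of clusters, which Bray–Curtis suits, and neither the significance of the two main effects nor the gap between them is marginal. The choice defines what we mean by composition without undermining the result.

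Infection accounts for about what an unrelated variable would by chance, since one degree of freedom out of 75 is roughly 1%. That leaves room for a subtle effect or changes in a few taxa, but gives no sign of a broad shift. Much of the total variation remains unexplained, as is usual among wild animals.

We conclude that host species is the strongest measured predictor of skin bacterial composition, that site makes a smaller but clear contribution, and that chytrid status has no detectable association once both are accounted for.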